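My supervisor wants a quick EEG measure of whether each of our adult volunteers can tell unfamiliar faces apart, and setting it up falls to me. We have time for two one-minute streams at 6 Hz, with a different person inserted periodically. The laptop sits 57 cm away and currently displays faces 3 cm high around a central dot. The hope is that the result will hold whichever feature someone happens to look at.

That works out to 3°, which would cost too much identity signal. With two minutes per position, barely one adult in seven would be significant across all five of the usual fixation spots, and even the center would fail about half the time. Gaze would not clearly stop mattering, either. I will display the faces 6.7 cm high, giving 6.7°, where detection plateaus, and move the dot just beneath the nasion. That placement is only tentatively supported, and around 15% will still miss, so they get a retest at other spots.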